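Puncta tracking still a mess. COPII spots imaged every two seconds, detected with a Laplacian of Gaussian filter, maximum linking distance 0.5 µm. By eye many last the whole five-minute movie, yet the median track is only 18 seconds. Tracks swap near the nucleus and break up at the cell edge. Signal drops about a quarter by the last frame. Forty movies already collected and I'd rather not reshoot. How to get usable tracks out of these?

My best bet is that missed detections are breaking tracks, so I can reanalyse without reshooting. I'll tune on two movies in TrackMate, first overlaying detections to see whether spots vanish or just fail to link.

- For dropouts, I'll correct bleaching with an exponential fit and lower the threshold until dim edge spots survive the final frame.
- For breaks, I'll use the LAP tracker with gap closing over two or three frames and about 0.5 µm.
- For swaps, I'll try 0.3 µm linking with splitting and merging off, since exit sites barely move. Any drift needs registering first.

If the perinuclear cluster stays unresolvable, I'll exclude it and say so. I'll check against 20 hand-tracked spots, batch all forty with fixed settings, measure intensities on raw images and treat lifetimes touching either end of a movie as minimums.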